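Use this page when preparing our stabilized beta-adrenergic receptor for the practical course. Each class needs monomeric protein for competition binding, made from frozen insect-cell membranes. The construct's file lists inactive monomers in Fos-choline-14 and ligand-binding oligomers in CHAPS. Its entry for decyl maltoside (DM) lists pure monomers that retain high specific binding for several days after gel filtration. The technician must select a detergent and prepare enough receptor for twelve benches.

Size and ligand binding are separate properties, so a detergent is suitable only when the monomer fraction itself binds. If none qualifies, a little CHAPS combined with an equal or greater weight of Fos-choline-14 may supply both properties. For this construct, purified monomers remain active in DM, so follow the standard single-detergent procedure.

1. Solubilize the membranes in DM under the filed conditions. Increase the volume with the batch size to preserve the detergent-to-protein ratio.
2. Spin at 100,000 × g for 45 minutes, because undissolved membrane fouls the resin.
3. Keep DM above its critical micelle concentration during affinity purification and gel filtration, since it is the only source of micelles.
4. Collect the center of the monomer peak to exclude larger material at the leading edge.
5. Run a saturation curve and divide the batch among benches by binding sites, since protein concentration also counts inactive receptor.
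6. Keep the aliquots cold and use them within the recorded stability period, so that every bench receives active material.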